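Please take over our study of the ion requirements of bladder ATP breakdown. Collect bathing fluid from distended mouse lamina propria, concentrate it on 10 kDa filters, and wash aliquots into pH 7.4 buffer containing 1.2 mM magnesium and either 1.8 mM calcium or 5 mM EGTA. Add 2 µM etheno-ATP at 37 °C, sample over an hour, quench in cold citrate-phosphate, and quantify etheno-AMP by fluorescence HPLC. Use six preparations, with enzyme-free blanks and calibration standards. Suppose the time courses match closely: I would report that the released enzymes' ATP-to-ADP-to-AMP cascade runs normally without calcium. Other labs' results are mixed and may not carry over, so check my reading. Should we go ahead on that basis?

I'll start with whether the buffers isolate calcium. EGTA strongly prefers calcium to magnesium, and at pH 7.4 I roughly estimate that 0.8 to 1 mM magnesium would stay free, ample for 2 µM substrate. After buffer exchange, 5 mM EGTA should leave negligible free calcium. It can also strip zinc from some nucleotidases, but that would mainly confuse a loss of activity. The blanks cover spontaneous hydrolysis, and sampling over an hour should reveal whether the reaction finished too quickly to compare.

What troubles me is the distance between the measurement and the claim. The conclusion names two sequential steps, but only etheno-AMP is quantified. Concentrated bathing fluid is an enzyme mixture. NTPDases can make AMP by way of ADP, whereas ENPP enzymes make it directly from ATP by releasing pyrophosphate. AMP appearance therefore does not establish that the route ran through ADP.

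Even within the sequential route, matching curves could hide a calcium effect. If ADP hydrolysis is the slow step, ATP hydrolysis could slow appreciably with little change in AMP output. Any released 5′-nucleotidase would also convert etheno-AMP to etheno-adenosine, making the measured level a balance of formation and removal. Exact compensation between those rates would be something of a coincidence, but a hidden change in a fast first step requires none.

Fortunately, the etheno label stays on all four compounds, so the same fluorescence separation should be able to show each of them with suitable standards.

I would go ahead with one change: quantify etheno-ATP, etheno-ADP and etheno-adenosine alongside etheno-AMP at every time point. If ATP loss, the rise and fall of ADP, and the downstream products all match, your reading is reasonably supported with magnesium present. I am fairly sure that AMP alone risks overstating the result, since it shows only that net etheno-AMP accumulation is unchanged without calcium.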